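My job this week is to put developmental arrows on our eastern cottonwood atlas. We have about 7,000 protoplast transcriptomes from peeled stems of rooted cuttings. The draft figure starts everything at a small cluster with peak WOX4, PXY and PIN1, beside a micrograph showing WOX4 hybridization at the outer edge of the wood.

A rushed figure could show rays developing backward. Peeling removes most initials, while rays express these markers and reach the stained zone, so the micrograph cannot establish an origin.

I will first obtain microdissected ray, vessel and fiber transcriptomes, then label clusters where genome-wide correlation and shared upregulated genes agree. If the small cluster matches rays, its arrow points inward, toward an endpoint. Other groups' findings vary, so our cottonwood needs its own test. If the match is unclear, I will leave that arrow off.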